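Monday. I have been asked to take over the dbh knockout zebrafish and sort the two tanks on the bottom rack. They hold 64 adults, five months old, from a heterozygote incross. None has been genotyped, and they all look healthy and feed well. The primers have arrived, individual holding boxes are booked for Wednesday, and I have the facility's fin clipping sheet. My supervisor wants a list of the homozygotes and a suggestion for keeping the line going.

What needs thought is the anesthetic. The sheet's routine tricaine dose, 0.16 mg/ml, often kills adult dbh nulls, although they survive 0.08 mg/ml. Their healthy appearance tells me nothing, since nulls grow up normally. Until I have PCR results, I must handle all 64 as though they were nulls.

Could I try the usual bath on a few and see? No, because three in four are carriers or wild type. Several easy recoveries would reassure me, and my first warning would be losing a fish I was asked to find.

For a 300 ml bath I need 0.08 × 300 / 4 = 6 ml of buffered 4 mg/ml stock, plus 294 ml of system water. I'll put in one fish, wait until it tips over and ignores a light tail pinch, confirm that its gill covers are beating steadily, and clip at once.

That will probably be slow, so I'll book the whole day and learn the timing as I go. I won't top up the bath, since nobody has established a safe dose between the two. Any fish that keeps reacting gets to wake up unclipped while I ask the vet for an alternative.

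After the cut, each goes straight into clean system water, and I'll have a pipette ready to flush the gills if breathing weakens. I'll watch for normal swimming, note the time, and look again on Wednesday evening and Thursday morning.

I expect 64/4 = 16 nulls, with a standard deviation of √(3 × 64/16), about 3.5. The half dose is only one lab's working value, so I'll genotype any casualties and compare deaths and recovery times across genotypes. Deaths mostly among nulls would point to my procedure.

For upkeep I'll suggest carrier pairs, as nulls sometimes die during or just after mating. If we do spawn nulls, I'll keep spares, handle them little and check them afterward.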